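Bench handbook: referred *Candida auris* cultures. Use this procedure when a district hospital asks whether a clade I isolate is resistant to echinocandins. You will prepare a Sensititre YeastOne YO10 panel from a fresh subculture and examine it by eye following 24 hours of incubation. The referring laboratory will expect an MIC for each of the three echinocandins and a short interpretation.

1. Inspect caspofungin. If it changes color, take the first purple or blue well. An entirely pink row is ambiguous, occurring in true mutants and about a third of clade I *FKS1* wild types.

2. For an entirely pink row, find the lowest concentration with about 50% less growth than the drug-free well. This removes most false resistance. Document the endpoint, which is subjective and off-label.

3. Always read anidulafungin and micafungin by color. Either above 0.25 mg/L signals a possible mutant that caspofungin alone could miss.

4. Interpret the results together. Report a growth MIC of 0.5 mg/L or less when neither companion drug is flagged, as the pink is probably an artifact. Keep the resistant result when growth is undiminished and the other MICs are high.

5. Consider gradient strips or sequencing for disagreement, a borderline companion MIC of 0.5 mg/L, earlier echinocandin treatment or nonresponse, since resistance can be missed.

6. Refer all-pink isolates for confirmation until two blinded readers have validated these steps on sequenced wild types and mutants, because performance across laboratories isn't established.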